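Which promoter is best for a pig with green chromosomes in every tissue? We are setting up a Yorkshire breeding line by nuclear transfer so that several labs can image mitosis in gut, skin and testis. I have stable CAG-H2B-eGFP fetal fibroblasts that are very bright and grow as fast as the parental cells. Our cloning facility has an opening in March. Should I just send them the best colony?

Make a heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region and send that instead. CAG-H2B-eGFP can look harmless in fibroblasts and newborn pigs, yet be followed by disabling tremor and ataxia at three to five months. The knock-in is about half as bright, shows chromosomes well and gives healthy breeders.

Use Cas9 and a circular donor carrying the encephalomyocarditis virus IRES (internal ribosome entry site) and porcine H2B-eGFP between roughly 1 kb arms. Leave out promoters, drug markers, extra polyadenylation signals and the intact guide site. Keep actin's coding region, stop codon and polyadenylation signal undisturbed. Sort at about four days, expecting around 2% positives, then genotype single-cell colonies with primers outside the arms for both junctions and a wild-type allele. Choose for even nuclear signal rather than intensity.

Overexpression is the best explanation for the disease, but it isn't proven, so check gait in founders and offspring well beyond five months before expanding. Breed to wild types, as homozygotes are untested, and confirm labeling against DAPI in frozen sections.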